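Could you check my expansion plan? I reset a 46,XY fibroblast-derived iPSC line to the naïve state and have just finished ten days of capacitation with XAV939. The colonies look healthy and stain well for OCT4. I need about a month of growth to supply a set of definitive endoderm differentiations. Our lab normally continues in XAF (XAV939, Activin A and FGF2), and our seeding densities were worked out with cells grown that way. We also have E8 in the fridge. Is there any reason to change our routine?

Go ahead with XAF. The reason to prefer E8 after capacitation applies to female cells that have just inactivated an X chromosome. In those cells, XIST and the associated H3K27me3 domain tend to be lost sooner in XAF, despite continued Wnt inhibition. Your line is 46,XY. Its single X stays active, so it has no inactive X to lose, and changing medium would only take you away from the conditions your differentiation was set up for.

1. Freeze several vials now and save an RNA sample. These give you a restart point and a baseline if the culture changes.
2. Plate the rest in XAF on your usual matrix, keep your normal incubator settings, and feed daily.
3. Passage before the colonies become crowded, using your established method. If you dissociate to single cells, include 10 µM ROCK inhibitor for 24 hours to help survival.
4. Watch for spontaneous differentiation, and repeat the OCT4 stain near the end of the month.
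5. Test for mycoplasma and check the karyotype of the expanded stock, as you would after any resetting and extended culture.
6. Begin differentiation at your established density once you have enough cells. Assess the endoderm with your normal markers, such as SOX17 and FOXA2.

You do not need to schedule XIST measurements or RNA-FISH to follow X inactivation. Capacitated male cells are expected to lack an XIST cloud and the H3K27me3 domain that goes with it, so their absence would be no sign of damage.

One consequence of resetting does apply to both sexes. Most imprints are erased, and capacitation does not bring them back. If a later question depends on imprinted genes, use cells that have never been reset. For the endoderm work as you describe it, your routine is suitable.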